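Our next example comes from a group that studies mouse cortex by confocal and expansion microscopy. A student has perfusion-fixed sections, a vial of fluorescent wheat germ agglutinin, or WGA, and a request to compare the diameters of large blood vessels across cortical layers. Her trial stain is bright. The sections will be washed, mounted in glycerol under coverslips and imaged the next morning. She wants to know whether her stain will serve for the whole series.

Most people would simply use the fluorescent WGA and set the exposure on a trial slide. Here, that is the right choice.

Recall when this lectin causes trouble. In protein-retention expansion, a label must be tied to a gel to survive digestion and washing. The usual anchor, Acryloyl-X, reacts with amines, and WGA has few lysines, so even a bright stain may largely wash away. For that work, you would use biotinylated WGA, bind acrylamide-modified streptavidin before gelation, and add a biotin-coupled dye after digestion. Experience differs among labs, so you would check that route against direct labeling in a pilot.

But look at where her sections go. They are mounted in glycerol at their original size. Nothing is gelled or digested, and the lectin stays bound to its sugars, so its lysine content does not matter.

She should therefore stain, wash and mount as usual. She should check an unstained section for autofluorescence, confirm labeling through the depth she will measure, and choose an exposure that avoids saturation. Then she can measure her vessels.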